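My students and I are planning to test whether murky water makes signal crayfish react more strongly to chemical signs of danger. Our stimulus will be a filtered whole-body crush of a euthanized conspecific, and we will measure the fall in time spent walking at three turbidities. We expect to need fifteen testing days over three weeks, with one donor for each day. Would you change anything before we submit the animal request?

I would add a pilot to see whether frozen cue could replace most of those donors. People assume freezing destroys it, but cut-site rinse from northern crayfish still reduces movement after about a month at −20°C, even at one donor per 10 L. Findings are mixed across labs, though, and whether this carries over to your species or to whole-body crush is an open question.

Pool filtered crush from at least three donors of mixed sex, and freeze day-sized aliquots at once at −20°C. After three weeks, thaw one, dilute it to your working strength and use it within 3.5 hours. Test it alongside water and equally diluted fresh crush, since a stronger dose could conceal a loss of activity. Supply food odour before the baseline and test periods, and calculate each animal's change in walking time.

If neither crush works, fix the dose or assay first. Request enough donors for fresh cue, and move to frozen aliquots only if they match fresh crush and outperform water.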